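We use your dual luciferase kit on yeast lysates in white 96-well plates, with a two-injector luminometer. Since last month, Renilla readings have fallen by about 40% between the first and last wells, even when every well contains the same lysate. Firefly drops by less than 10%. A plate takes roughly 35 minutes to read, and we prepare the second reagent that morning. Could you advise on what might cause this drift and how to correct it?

The likeliest cause is deterioration of the second reagent, because the Renilla substrate, coelenterazine, oxidises once diluted, especially in warmth and light. Prepare it just before reading, using buffer already at room temperature, and keep the reservoir wrapped in foil. However, 40% in 35 minutes is steep for ageing alone, so it is worth separating three possibilities:

1. The reagent is decaying during the run. Contaminated tubing or bleach residue can accelerate this. Clean the injector as its manual directs, typically with water, 70% ethanol and water again, and try an unopened substrate vial, stored tightly capped at the recommended temperature.

2. Renilla is losing activity in the waiting lysate. Yeast proteases can affect the two enzymes differently. Harvest in log phase, add protease inhibitors, and keep lysates on ice, loading 24 wells at a time with the same brief warming period.

3. The second injector is delivering less as the run proceeds. Check for bubbles, loose fittings and an uncovered intake, prime fully, and weigh water dispensed early and late in a mock run. Ten 100 µl injections should weigh about 1 g.

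To distinguish them, run one plate of pooled lysate, leaving a few wells unread and some lysate on ice. At the end, read the chilled lysate, briefly warmed, with the existing reagent. If the signal recovers, the lysate is deteriorating in the plate. If it stays low, pipette fresh second reagent by hand into the spare wells after the firefly step, and compare with old reagent added the same way. Recovery with fresh reagent alone indicates decay, while recovery with both indicates the injector.

Check what changed last month, particularly the kit lot, lysis method, room temperature or cleaning routine. If an unopened vial still drifts, send technical support the lot number and raw readings in well order.

Until this is resolved, randomise sample positions and include a reference lysate in every row so you can correct for drift. Treat recent results cautiously, since firefly to Renilla ratios in the last wells could be inflated by 50% or more.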